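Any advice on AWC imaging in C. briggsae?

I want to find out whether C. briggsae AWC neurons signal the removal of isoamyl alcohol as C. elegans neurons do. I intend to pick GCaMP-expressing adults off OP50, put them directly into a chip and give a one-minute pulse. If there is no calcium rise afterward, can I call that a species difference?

Each trace comes from an animal with a feeding history. Even wild-type C. elegans adults lack an evident rise after that pulse when taken directly off bacteria, though they respond after a spell without food. A flat trace therefore wouldn't establish a species difference. Experience is mixed across labs, and C. briggsae might not follow suit, so test both species. In one sitting, image about ten fed adults of each and ten held on unseeded plates for a set period. If fasting helps, use it for your species comparison, with equal time off food, chip time included.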